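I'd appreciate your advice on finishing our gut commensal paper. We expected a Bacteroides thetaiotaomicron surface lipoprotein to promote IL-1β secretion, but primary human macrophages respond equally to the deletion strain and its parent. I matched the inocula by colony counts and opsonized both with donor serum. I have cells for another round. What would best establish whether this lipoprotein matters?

Spend them on comparing equal intracellular doses. Matching inocula leaves room for heavier ingestion of the mutant to compensate for weaker induction. Prepare a dilution series of each strain, with and without opsonization, which can itself depress secretion. Measure IL-1β, and stain companion wells in different colors before and after permeabilization, counting bacteria bearing only the second color. Within each serum condition, compare secretion where those counts match. A mutant deficit there supports a masked contribution. Higher uptake alone is insufficient evidence, because bacteria can also stimulate macrophages from outside.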